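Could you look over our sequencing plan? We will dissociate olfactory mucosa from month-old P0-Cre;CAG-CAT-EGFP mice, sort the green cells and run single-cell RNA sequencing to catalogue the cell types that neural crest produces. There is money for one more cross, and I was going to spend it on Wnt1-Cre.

Spend it on a second reporter first, crossing P0-Cre to ROSA26-lacZ and co-staining sections for β-galactosidase and the neuronal marker OMP. This pairing labels some receptor neurons, whereas CAG-CAT-EGFP can label only surrounding cells with either of your drivers. Your sort could therefore discard a whole class. Other groups' findings vary, so check your tissue before sequencing.

Call a cell type absent only once your sorting reporter demonstrably recombines when P0-Cre acts and, after germline recombination, lights up nearly all of that type at one month. Then add Wnt1-Cre.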